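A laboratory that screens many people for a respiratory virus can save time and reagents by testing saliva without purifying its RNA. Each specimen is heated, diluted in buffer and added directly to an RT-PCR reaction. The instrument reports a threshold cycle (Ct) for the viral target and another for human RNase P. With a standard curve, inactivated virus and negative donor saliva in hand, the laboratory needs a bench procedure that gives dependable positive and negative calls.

Mixing just before pipetting normally makes a sample representative. In crude saliva it can raise Ct values and cause false negatives, probably by carrying inhibitory particles into the reaction. The apparent loss can exceed a hundredfold, so sample only the liquid above the sediment.

1. Heat the saliva at 95 °C for 30 minutes and cool the closed tube.
2. Add an equal volume of 2× TBE-Tween and complete all mixing.
3. Stand the tube upright at room temperature for at least five minutes. Validate brief centrifugation before using it as a substitute.
4. Transfer 5 µL of supernatant into 15 µL of master mix, keeping the tip clear of the sediment.
5. Do not vortex, flick or pipette-mix between wells. Let any disturbed tube settle again.

Evidence for settling is limited to spiked samples with SYBR Green chemistry, and results differ between laboratories, so check it before screening. Set the Ct cutoff from your standard curve and detection limit, and confirm that each primer set works in saliva. Spike a few dozen unpooled negative salivas with inactivated virus at about a million genome copies per mL before heating. Test each mixed and settled, in replicate, and compare detection rates and Ct delays. The delay is observed Ct minus expected Ct. At full efficiency, the apparent fold loss is 2 raised to that delay.

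Even after settling, some specimens lose the viral signal while RNase P amplifies normally. Allow for roughly one spiked sample in ten to fail until you know your own rate. Appearance will not identify these specimens, but a separately spiked aliquot tests for interference more directly. Further dilution and extra heating are unreliable remedies. When a spike fails, or infection is suspected despite a negative result, extract RNA or collect a swab.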